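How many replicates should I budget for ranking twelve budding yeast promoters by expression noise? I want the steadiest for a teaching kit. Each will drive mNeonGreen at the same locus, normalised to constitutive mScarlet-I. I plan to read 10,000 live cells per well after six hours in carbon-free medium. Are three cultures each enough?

Your conditions could change how reporters shine, and replication cannot average away a treatment's effect on the readout itself. Biochemists face this when aluminum fluoride dims a dye on a protein, possibly directly, and mimics a shape change.

Glucose withdrawal strongly acidifies just part of a yeast population. mNeonGreen dims, probably from acid quenching, while mScarlet-I stays bright despite their similar listed pKa values. Even a steady promoter could give two peaks and be rejected as noisy.

Put mScarlet-I behind each promoter, revalidate the constructs, and divide red height by forward-scatter height, excluding doublets and budding cells. Check that a starved constitutive red control tracks scatter and stays unimodal after division. Then pilot three independent cultures each, and set the final number from how much their red-over-scatter noise estimates vary.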